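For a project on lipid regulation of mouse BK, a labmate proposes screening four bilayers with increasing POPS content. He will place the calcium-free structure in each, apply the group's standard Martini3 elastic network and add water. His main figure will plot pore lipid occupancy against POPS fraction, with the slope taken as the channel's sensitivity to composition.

The slope could depend on whether the cavity contains water. The warning comes from calcium-free Aplysia BK with its subunits elastically linked. That pore usually dewets in atomistic simulations, yet remains hydrated and lipid-poor in Martini3. Drying it artificially brings in much more lipid and leaves almost no difference between membranes.

Because his channel and mixtures differ, he should first set his water and lipid counts against atomistic ones for calcium-free mouse BK, allowing roughly four molecules or heavy atoms per bead. The screen can stand if both pores remain wet.

Drying in the atomistic model alone would turn four systems into eight. His best prospect for the missing state is to clear each duplicate's cavity of water and guard it with a sphere that repels only water. A 1.1 nm radius is a starting point, to be tuned with the stiffness until nothing else dries. All eight need the same backbone restraints and tens of microseconds of replicated sampling.

I would approve the screen with that check included, and require separate wet and dry curves wherever the mismatch appears.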